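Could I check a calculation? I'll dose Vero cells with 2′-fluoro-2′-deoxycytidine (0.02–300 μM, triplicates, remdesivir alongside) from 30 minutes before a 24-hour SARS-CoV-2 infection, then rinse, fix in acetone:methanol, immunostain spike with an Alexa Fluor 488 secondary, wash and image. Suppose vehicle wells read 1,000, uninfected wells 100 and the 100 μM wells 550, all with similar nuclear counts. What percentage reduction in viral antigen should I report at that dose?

Report a 50% reduction in viral antigen at 100 μM.

The uninfected wells read 100 with no virus present, so that is background from autofluorescence and nonspecific staining, and it comes off both readings. That leaves 900 for vehicle and 450 for the treated wells, and the reduction is 100 × (1 − 450/900) = 50%. Skipping the subtraction would give 45% and slightly understate the effect.

With a nucleoside analogue at this concentration, I would ask whether there is less spike simply because there are fewer cells. For that to explain the result, though, you would need to be missing about half the monolayer, and your nuclear counts are similar. So the drop reflects less antigen per cell on average, and dividing by nuclear count would give essentially the same figure.

I'd write it as "50% reduction in background-corrected spike fluorescence relative to vehicle, with similar cell counts" and add the spread of your triplicates. It also puts the EC50 near 100 μM, which the full curve will refine.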